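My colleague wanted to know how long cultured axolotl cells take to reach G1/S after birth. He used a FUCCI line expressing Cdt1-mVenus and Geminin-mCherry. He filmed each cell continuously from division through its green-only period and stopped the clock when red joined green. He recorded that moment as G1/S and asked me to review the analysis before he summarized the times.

His scoring is sound. Two colors become ambiguous when a cell's history is unknown, as in fixed tissue, because axolotl FUCCI can overlap again at G2/M. That situation calls for a long EdU pulse. Here, every scored overlap directly follows birth and a green-only period, which identifies it as G1/S. He can subtract birth time from overlap onset and summarize as planned, without EdU. Reports of the later overlap vary among labs, so he should check complete cycles in his movies before ever scoring still images.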